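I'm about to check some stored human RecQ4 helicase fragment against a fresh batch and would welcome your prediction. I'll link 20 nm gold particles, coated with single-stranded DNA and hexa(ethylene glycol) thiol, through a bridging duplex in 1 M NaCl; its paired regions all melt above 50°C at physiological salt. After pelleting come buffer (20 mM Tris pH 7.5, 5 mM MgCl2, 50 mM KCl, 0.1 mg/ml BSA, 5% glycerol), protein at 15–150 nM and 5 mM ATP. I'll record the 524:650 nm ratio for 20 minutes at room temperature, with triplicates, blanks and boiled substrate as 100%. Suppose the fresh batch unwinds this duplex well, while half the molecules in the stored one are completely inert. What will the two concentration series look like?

Consider what a bridging duplex experiences. It forms in 1 M NaCl, is pelleted within a network of particles, and then finds itself in much lower salt. Could that transfer, or the additions that follow, release it without any unwinding? Its stability falls, but 50 mM KCl with 5 mM magnesium still supports pairing well. ATP then binds most of the magnesium, leaving roughly half a millimolar free, while bringing counterions of its own. The melting temperature would need to fall by some 25°C to reach room temperature, and a shift of a few degrees to perhaps ten is more plausible. Each particle is also held by several bridges. BSA and nanomolar helicase are unlikely to prise these apart by binding alone, particularly on a glycol-coated surface. Your blanks should stay nearly flat, and a protein-without-ATP blank would reveal any exception.

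An active helicase then binds, hydrolyses ATP and removes bridges, but a particle escapes only when its last link goes. The ratio may therefore lag and need not be proportional to duplexes unwound. That distortion is the same for both batches at equal active concentration. A completely inert molecule neither unwinds nor competes for DNA, so the substrate simply encounters half as much enzyme.

I expect both series to show a rising 524:650 ratio, faster with more protein, with the stored batch shifted about twofold towards higher concentration. Stored protein at 150 nM should resemble fresh at 75 nM, and stored at 30 nM should resemble fresh at 15 nM. Where rate is proportional to enzyme, the stored batch will run at about half the speed. The 20-minute endpoints may converge at the top concentrations, possibly below the boiled value, so compare the concentrations that give matching time courses.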